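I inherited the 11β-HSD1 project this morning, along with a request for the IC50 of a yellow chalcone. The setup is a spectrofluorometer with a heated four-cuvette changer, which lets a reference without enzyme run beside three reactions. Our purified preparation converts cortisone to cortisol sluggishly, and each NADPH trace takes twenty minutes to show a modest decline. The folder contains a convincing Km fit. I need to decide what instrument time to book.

My first thought is that the reference cuvette takes care of drift. But what is left after I subtract it? The Km traces had no inhibitor. Mine will be shallower, and the chalcone will probably dim NADPH too. The reference could easily lose signal faster than an inhibited sample, giving a negative rate in a cuvette just as in a plate. I could recalibrate NADPH at every dose, but rescaling leaves the sign unchanged. Extra enzyme helps little once its concentration nears the IC50.

So I should book the LC-MS and measure cortisol, which starts from essentially zero.

I will first confirm a single product and find the linear time window. Then I will run triplicates just below Km, including vehicle controls and chalcone blanks, and stop each at the same time in cold acetonitrile. After adding labelled cortisol and removing protein, I will separate cortisol from cortisone and quantify it against standards. Blanks should contain none.

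Rate is cortisol concentration divided by time, and I will fit v/v₀ = 1/[1 + ([I]/IC50)^h], letting the slope h vary. I have no direct evidence for this chalcone, so I will keep the traces from those cuvettes for comparison.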